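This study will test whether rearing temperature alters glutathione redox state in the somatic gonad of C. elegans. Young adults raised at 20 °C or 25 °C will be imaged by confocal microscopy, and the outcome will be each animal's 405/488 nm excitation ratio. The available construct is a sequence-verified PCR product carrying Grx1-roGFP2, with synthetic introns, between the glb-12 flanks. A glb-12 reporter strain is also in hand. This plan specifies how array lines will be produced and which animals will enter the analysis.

The usual first attempt would be to inject the sensor with a marker and measure every marker-positive animal. Here that risks calculating ratios from autofluorescence. Somatic gonad expression from the glb-12 flanks requires the gene's own introns, which this construct lacks and its synthetic introns cannot replace. We will therefore deliver them by co-injection, leaving the construct unchanged.

**Reference.** We will check what the existing reporter contains and use a full genomic version as the positive control. Its pattern will not be taken as evidence that the flanks suffice.

**Fragments.** Intron 1, the region spanning introns 2 and 3, and intron 4 will be amplified from genomic DNA as three short products and purified. All three will be used because the responsible intron has not been identified.

**Injection.** Each fragment will be present at 2–6 ng/µL, together with 50 ng/µL sensor and 2.5 ng/µL myo-2p::mCherry. Any carrier will be calculated after counting the fragments. Further sensors that use these flanks without native introns will receive the same supplement.

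**Validation.** At least ten animals from several independent lines will be imaged and compared with the genomic reporter and with lines made without fragments. This comparison is needed because the supplement's effect has not been measured and its mechanism is only presumed. Scoring will consider the somatic gonad itself, and signal elsewhere will not qualify a line.

**Inclusion.** Since arrays are mosaic, an animal will contribute a ratio only if it shows clear sensor expression in that tissue. The criterion will be fixed beforehand and applied blind to temperature, and exclusions will be reported for each group.

**Comparison.** Background-subtracted ratios will be compared between temperatures, with line as a blocking factor. Any follow-up using single-copy insertion will carry the introns inside the transgene.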